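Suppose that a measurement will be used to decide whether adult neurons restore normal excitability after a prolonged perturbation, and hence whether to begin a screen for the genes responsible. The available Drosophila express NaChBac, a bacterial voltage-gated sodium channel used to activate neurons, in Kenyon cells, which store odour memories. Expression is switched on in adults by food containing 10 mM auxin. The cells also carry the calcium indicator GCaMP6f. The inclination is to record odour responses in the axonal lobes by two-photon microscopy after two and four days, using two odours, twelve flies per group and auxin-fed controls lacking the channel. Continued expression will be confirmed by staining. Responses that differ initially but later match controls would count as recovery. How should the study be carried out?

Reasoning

The microscope records fractional changes in GCaMP6f fluorescence, pooled across many axons. These reflect calcium entry, which depends on membrane voltage, which in turn depends on both synaptic input and the cell's own excitability. The proposed screen concerns only the last of these, so much rests on a normal calcium signal meaning that the cells fire normally.

Auxin could itself alter physiology, but the controls eat the same food, so that should largely cancel. Loss of the channel could imitate recovery, but staining would reveal any substantial decline. Two odours and twelve flies are reasonable for detecting a large disturbance, although a claimed match needs a confidence interval narrow enough to exclude a meaningful difference.

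The channel's kinetics are harder to set aside. NaChBac inactivates over hundreds of milliseconds, whereas native sodium channels do so in about a millisecond. It can therefore produce long plateaus that admit calcium while inactivating the channels needed for ordinary spikes. A few plateaus could give the same pooled fluorescence as many normal action potentials. Moreover, if native sodium current falls as expression continues, responses could start high and pass through the control level on their way to failure. Sampling on day four might catch that crossing, and staining would still be positive. Stronger feedback inhibition from the APL neuron could also normalise odour responses without restoring intrinsic excitability. Each outcome would meet the stated criterion and launch a screen for a recovery that never happened.

Imaging alone is very likely to be ambiguous, though whether these cells actually lose normal spiking is uncertain. Keep the imaging, but base the decision on whole-cell current-clamp recordings from Kenyon cells in both groups, comparing threshold, spike shape and firing against injected current. Extend both measurements to about day eight to distinguish a stable return from a passing match. Begin the screen only if firing is first disturbed, then returns to the control range and stays there.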